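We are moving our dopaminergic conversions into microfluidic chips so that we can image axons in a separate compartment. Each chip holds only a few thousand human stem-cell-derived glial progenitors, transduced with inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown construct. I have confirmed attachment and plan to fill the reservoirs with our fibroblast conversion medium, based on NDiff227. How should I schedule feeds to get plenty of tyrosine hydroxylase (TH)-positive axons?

What goes into the reservoirs matters most. Media must suit the starting cell, and the fibroblast recipe could cost you around nine in ten potential TH neurons. Supply doxycycline at 2 µg/mL continuously from the day after transduction. On day 3, replace glial medium with Neurobasal, B27 and your trophic factors. Leave out valproate, the SMAD inhibitors and especially CHIR99021, which helps fibroblasts but lowers TH conversion in glial progenitors even when given briefly. Support comes from limited culture work, so check day 14 TH counts in chips fed each way.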